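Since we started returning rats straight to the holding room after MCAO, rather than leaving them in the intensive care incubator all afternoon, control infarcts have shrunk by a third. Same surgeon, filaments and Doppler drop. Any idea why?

The likeliest cause is that your rats are now cooler after surgery, which protects the brain. Thermoregulation stays impaired after isoflurane, so at about 21°C they can lose 2 to 3°C within an hour of waking, even if held at 37°C during surgery. The incubator may also have been overheating them and enlarging the old lesions.

Randomize a few rats to each routine and log core temperature every five minutes for 24 hours. Without implants, take rectal readings every 15 minutes at first, since starting at two hours can miss the dip. If temperatures match, check whether the incubator supplied oxygen or limited access to water.

I'd restore a fixed warm recovery of about six hours, longer if they cool afterward, starting at 28 to 30°C and adjusting to keep the rats near 37°C. Cages half on a 37°C pad also work. Compare treatments only with concurrent controls, and check treated animals' temperatures too, since drugs that cool can look protective.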